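Two forms of the enzyme glucocerebrosidase move in opposite directions in the cortex of people with progranulin-related dementia. The mature form declines while an incompletely processed one piles up. An antibody that binds both can show little change, whereas one selective for the mature form exposes the shortage.

Microscopists meet something similar in fruit fly follicle cells. Myosin phosphatase repeatedly shifts toward a contracting spot, leaving the average over the cell's base almost level. A small measuring box on the spot reveals the rhythm. In both cases, summing unlike parts erases the event of interest.

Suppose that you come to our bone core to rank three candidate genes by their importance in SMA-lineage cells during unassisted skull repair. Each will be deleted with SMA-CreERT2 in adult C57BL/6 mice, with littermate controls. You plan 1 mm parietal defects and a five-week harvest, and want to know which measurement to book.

Your deletions will touch only part of the healing tissue, so an overall figure will understate them. A pooled scan resembles the antibody that binds everything, and bone from recombined cells is your contracting spot. Nothing has to move the opposite way here, since unchanged bone is enough to make all three genes look unimportant. Nor will one small box do, because a region confined to the drill hole omits new bone on the surrounding surfaces.

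Around 60% of new bone forms on the dural side, which SMA-CreERT2 mostly spares, so microCT totals can miss a real knockout effect. Please book histology as your primary readout, and include injured reporter mice on the same tamoxifen schedule. Leave both skull surfaces intact, with at least 0.5 mm of flanking bone. We will cut central sagittal sections and trace new bone at the outer surface, leading edge and dural surface individually. Rank your genes by their effects at the sites that the reporter labels.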